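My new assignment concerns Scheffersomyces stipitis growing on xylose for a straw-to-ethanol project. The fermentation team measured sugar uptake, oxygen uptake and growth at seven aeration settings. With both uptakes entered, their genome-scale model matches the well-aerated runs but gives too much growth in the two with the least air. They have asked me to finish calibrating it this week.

Raising ATP maintenance is tempting, but it would also pull down the five predictions that already fit. An excess confined to high sugar-to-oxygen ratios makes me suspect a loop that provides energy without respiration.

Yeast 7 has this symptom on glucose, and the remedy there is to bound its unsupported mitochondrial aspartate transporter, r_1117, at (0, 0). That is only a lead for another species. I will look for the same equation here and test closing it, leaving true aspartate-glutamate exchange alone.

If it is missing or the excess persists, I will take the worst run, keep both uptakes fixed, pin growth at its maximum, and minimize the sum of absolute fluxes. Then I will follow any internal fluxes that dwarf xylose uptake, along with oddly large exchanges. Every reaction in a surviving loop gets checked against what its protein is known to do. I will close unsupported ones individually and rerun all seven settings, looking for improvement at low aeration with little change elsewhere. After that I can calibrate maintenance, judging by slope and residuals.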